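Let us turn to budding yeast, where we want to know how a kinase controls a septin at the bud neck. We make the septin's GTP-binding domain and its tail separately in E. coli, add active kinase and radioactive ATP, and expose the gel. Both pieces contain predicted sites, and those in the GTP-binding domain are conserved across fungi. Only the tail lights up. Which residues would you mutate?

Before you choose, give that silent domain another test. Bacteria may have folded it badly, hiding sites that a smaller piece would display. Make pieces of about 120 residues around its site clusters, cutting through loops inside the domain, and run them beside the parent. Keep the region unless short, soluble pieces also stay blank. If one labels reproducibly, and only with active kinase, mutate its conserved sites along with the tail's, since intensity does not rank function. Then check the native septin, because your cuts may have exposed something normally buried.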